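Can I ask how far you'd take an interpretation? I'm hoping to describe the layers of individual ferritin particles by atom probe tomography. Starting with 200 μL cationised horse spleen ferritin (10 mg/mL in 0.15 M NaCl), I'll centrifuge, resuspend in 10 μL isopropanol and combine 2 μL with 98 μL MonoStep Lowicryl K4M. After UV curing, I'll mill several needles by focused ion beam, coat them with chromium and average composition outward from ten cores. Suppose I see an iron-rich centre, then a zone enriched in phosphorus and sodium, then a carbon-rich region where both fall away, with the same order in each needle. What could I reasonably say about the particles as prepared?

The iron begins as a mineral core, up to about 8 nm across, inside a protein shell about 12 nm across. Centrifugation may leave some particles behind, and isopropanol may aggregate them or distort the protein, but neither should dissolve the mineral. Phosphate is a normal component of horse spleen cores, much of it at their surface, and should travel with them through embedding.

Sodium has more possible sources. Most of the saline leaves with the supernatant, but some stays in the pellet, and its poor solubility in isopropanol favours retention on the particles. The resin might also contain sodium. To explain the profile as background, however, resin would have to give a signal at least as high as the enriched zone, and that signal would persist outward. Instead, sodium falls where resin becomes dominant. Any resin sodium would have had to migrate and collect around the cores, which would still be real enrichment in the prepared specimen, and 0.15 M saline is the much likelier supplier.

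Milling and chromium coating mainly affect the outside of each needle, so they are unlikely to create zones centred on buried cores. During field evaporation, mineral and polymer evaporate differently, distorting ion trajectories, and averaging ten unequal cores adds blur. Shifts of roughly a nanometre or two would matter for layer thicknesses or for separating phosphorus from sodium, but are unlikely to invent the same three-part order in every needle. Finally, carbon from protein and carbon from resin are counted together.

It is reasonable to report that the particles, as prepared, have an iron-rich core surrounded by a zone enriched in phosphorus and sodium, within carbon-rich organic material. This fits a phosphate-rich mineral surface enclosed by protein and resin. The widths should be described as apparent, the sodium as probably acquired from the saline, and the protein–resin boundary as unresolved by carbon alone.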